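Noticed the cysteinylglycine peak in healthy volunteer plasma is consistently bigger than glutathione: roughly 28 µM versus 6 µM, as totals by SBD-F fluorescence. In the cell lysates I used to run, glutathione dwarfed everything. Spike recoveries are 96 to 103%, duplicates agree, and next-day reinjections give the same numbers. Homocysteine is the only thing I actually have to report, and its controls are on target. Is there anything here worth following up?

No, that is the normal plasma pattern, and both 28 µM cysteinylglycine and 6 µM glutathione are typical totals for healthy adults.

Cells make glutathione and hold it at millimolar concentrations, which is why it dominated your lysates. Once exported, it is rapidly cleaved by gamma-glutamyl transferase to cysteinylglycine, so the order reverses in plasma. Unexpectedly high plasma glutathione would be more suspicious, since it often means haemolysis.

Your recoveries, duplicates and reinjections give no reason to doubt the assay. With the controls on target, go ahead and report the homocysteine.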